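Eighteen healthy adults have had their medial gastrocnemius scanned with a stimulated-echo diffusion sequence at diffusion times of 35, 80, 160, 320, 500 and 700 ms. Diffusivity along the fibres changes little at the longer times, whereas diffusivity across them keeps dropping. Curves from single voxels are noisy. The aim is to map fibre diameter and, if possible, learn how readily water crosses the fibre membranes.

Begin with water of free diffusivity D0 moving among membranes of permeability κ. In the random permeable barrier model, these define a time τ = D0/(4κ²) and a length √(D0·τ). Membrane density ζ is twice that length divided by fibre diameter a. Rearranging gives

a = 2√(D0·τ)/ζ and κ = √(D0/(4τ)).

Radial diffusivity descends from D0, with τ setting the timing and ζ the depth. The scanner misses the start of this descent, and many parameter combinations describe the remainder almost equally well. Noisy voxels therefore need an anchor.

Axial diffusivity (AD) seems a natural one, yet D0 fitted in healthy legs tends to lie about a tenth below it. A curve starting too high must drop sooner and further to reach the same measurements. Thus τ shrinks and ζ grows, lowering a, potentially by tens of micrometres, and raising κ. Bounding τ alone cannot rescue diameter, because ζ must still supply the extra drop.

It follows that the anchor should come from the radial data:

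1. Suppress noise by averaging radial diffusivity over a large region at each time, then fit D0, τ and ζ freely for each subject.
2. Calculate the cohort's ratio r of fitted D0 to mean AD above 50 ms, expecting roughly 0.9.
3. Set each subject's D0 = r × mean AD, and confine τ around the regional values, usually 350–750 ms.
4. Generate 100 random dictionaries of 1,000 curves, with ζ spanning 0.1–3 and independent noise matching the scans. Give each voxel the median of its best matches.

The equations also limit interpretation. Inserting D0 = 1.6 µm²/ms and those bounds yields κ of 23–34 µm/s before any voxel is examined, so κ should not be read physiologically. Random parameters likewise yield credible diameters, so compare the fitted histograms with random draws.

Finally, vary D0 by ±10%. An accumulation of τ at the lower bound suggests excessive D0, and accumulation at the upper bound suggests the reverse. The calibration lacks histological validation, so retain the regional fits as a check and favour diameter rankings over absolute sizes.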